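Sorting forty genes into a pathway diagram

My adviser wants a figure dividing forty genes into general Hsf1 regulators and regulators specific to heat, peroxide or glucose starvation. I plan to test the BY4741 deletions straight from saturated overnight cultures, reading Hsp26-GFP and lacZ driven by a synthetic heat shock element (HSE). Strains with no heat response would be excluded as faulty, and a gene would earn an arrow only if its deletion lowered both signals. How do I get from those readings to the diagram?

Your filters could erase whole branches. In this strain, peroxide can induce HSE-lacZ in exponential cells with little Hsp26-GFP response. Starvation can raise the fusion while lacZ responds poorly, although evidence for that is limited. Labs don't all find the same pattern, so establish yours first.

1. Fix the growth phase. Apply heat and peroxide at A600 0.2–0.8, because stationary cultures can lose both responses. Include stationary cells for starvation, where the fusion's signal can be clearest.

2. Set the treatments. Use 42°C for 20 minutes for heat. Use 3 mM hydrogen peroxide for 30 minutes, then another 20 minutes at 30°C. For starvation, move exponential cells from 2% to 0.05% glucose, with controls moved to 2%, grow to the chosen phase, and give 3 hours in matching fresh medium.

3. Pilot both reporters in three wild-type cultures. Include matched mocks, heat, and two doses of each other stress, sampled early and late. These few days matter most, because they decide which readings can support an arrow.

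4. Resolve any blanks. If only heat works, check target mRNA before declaring no detectable activation. If heat fails too, check density and the assay.

5. Choose a rule for each branch. Require agreement where both reporters detect that stress at the same dose, time and phase. Elsewhere, score with the responsive one and give the other no veto.

6. Test the deletions, using a second stress to show that the reporter still functions. It needn't be heat. HSE-lacZ needs SIR2 for heat and YAP1 for peroxide, and each deletion spares the other response, so your exclusion rule would throw out SIR2.

7. Test whether single-reporter branches involve Hsf1. The split is unexplained and might reflect another regulator, such as Msn2. Start with target mRNA and mutation of the responding promoter's HSEs.

Draw unresolved branches with dashed arrows, and don't connect a branch to Hsf1 if the HSE mutation leaves its response unchanged.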